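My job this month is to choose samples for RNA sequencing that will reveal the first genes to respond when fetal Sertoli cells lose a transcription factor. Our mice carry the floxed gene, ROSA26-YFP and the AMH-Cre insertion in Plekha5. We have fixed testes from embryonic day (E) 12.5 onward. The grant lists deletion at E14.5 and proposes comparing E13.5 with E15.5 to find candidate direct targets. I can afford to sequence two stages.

I should time protein loss in our own embryos before ordering any libraries. The grant's date tells me only that deletion has happened by then. This driver can turn on YFP in essentially every Sertoli cell by E12.5, and the protein can vanish about a day later. My E13.5 "before" sample might already be responding, while E15.5 could be dominated by secondary changes and cell death.

I will stain E12.5 first, alongside Cre-positive reporter controls with wild-type target alleles. If labeling is complete, I need PCR-sexed E11.5 embryos to look for onset. I will then follow the protein through E13.5 and E14.5. Sertoli cells will be identified by GATA4 or WT1 plus cord position where cords exist, since AMH and SOX9 could fade.

For each embryo, I will calculate the YFP-positive share of Sertoli cells and the protein-negative share of YFP-positive cells. Then I will sequence mutants and matched controls at the last stage with protein and the first without it.

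The evidence for this schedule is thin and other labs' results are mixed, so our staining must decide the stages.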